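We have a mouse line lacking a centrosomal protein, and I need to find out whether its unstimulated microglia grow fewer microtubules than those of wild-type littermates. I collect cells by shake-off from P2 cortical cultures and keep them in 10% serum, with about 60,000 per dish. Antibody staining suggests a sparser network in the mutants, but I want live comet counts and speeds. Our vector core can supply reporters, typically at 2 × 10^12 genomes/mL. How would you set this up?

Ask the core for standard AAV-DJ and film two days after adding it. The usual advice for microglia is to use an evolved capsid and wait nearly a week, or to transfect mRNA. Neonatal mouse cells in serum are permissive to AAV-DJ, however, and that wait would be about three times longer than necessary.

1. Order a single-stranded vector in which CBh drives an eGFP-tagged plus-tip-binding peptide. You do not need self-complementary packaging.

2. Put both genotypes on collagen IV-coated glass in DMEM containing 10% FBS and 10 ng/mL CSF-1. Schedule everything to end within four days of plating.

3. Dose at an MOI of 5 × 10^4. Volume equals cells × MOI ÷ titer, so 60,000 × 50,000 ÷ (2 × 10^12) gives 0.0015 mL, or 1.5 µL per dish.

4. Before committing mutant cells, try 0.5, 1.5 and 4.5 µL on spare dishes. Count fluorescent cells and adopt the smallest volume yielding distinct, trackable comets. Repeat this for every lot. The recipe rests on one group's work and has not succeeded consistently elsewhere.

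5. Measure Nos2, Ptgs2 and Il1b by qPCR with and without virus in each genotype, including an LPS positive control. Expect no detectable induction from the vector, while remembering that this panel could miss an interferon response.

6. Confirm that transduced wild-type cells remain responsive. With 5 µg/mL LPS, growth should turn more outward in roughly an hour, and track numbers should peak at around four hours.

7. For the real comparison, acquire five-minute movies of unstimulated cells at 48 hours, using identical settings. Weak, homogeneous fluorescence is normal and suits tracking, so resist increasing the dose. Compare counts and speeds across independent cultures.

If you later move to adult cells or drop the serum, treat delivery as an open question again.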